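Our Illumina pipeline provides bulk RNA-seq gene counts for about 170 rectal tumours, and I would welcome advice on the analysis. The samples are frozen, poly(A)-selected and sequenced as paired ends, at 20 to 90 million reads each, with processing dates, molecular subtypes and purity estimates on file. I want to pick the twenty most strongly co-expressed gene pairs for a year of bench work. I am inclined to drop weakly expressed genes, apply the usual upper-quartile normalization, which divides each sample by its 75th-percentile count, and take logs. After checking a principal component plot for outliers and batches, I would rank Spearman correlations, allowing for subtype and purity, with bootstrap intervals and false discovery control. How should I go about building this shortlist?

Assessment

With 170 tumours, a correlation near 0.8 has a standard error of roughly 0.03, so chance alone will hardly manufacture a top pair. The exact order will wobble, but bootstrapping will show that. Could subtype or stromal content make unrelated genes move together? Certainly, although the planned adjustments address both reasonably well.

What else separates one tumour's measurements from another's? Depth varies 4.5-fold, and dividing by the upper quartile assumes every gene's count rises in proportion to that quartile. Need that hold? Shallow and deep libraries may also differ in RNA quality, amplification or preparation date, so some genes can rise less than proportionally and others more. For a gene whose raw count barely tracks depth, the logged result is its log count minus the log scaling factor. Two such genes share that subtracted term. If it has a standard deviation of 0.5 on the log2 scale, and each gene has independent variation of 0.25, their correlation is 0.25 divided by 0.3125, or 0.8, without any shared biology.

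Would the planned safeguards catch this? Filtering removes low-count noise, but well-expressed genes can also scale imperfectly. Spearman correlation retains the shared ordering, while bootstrapping and false discovery control would endorse a consistent artefact. A principal component plot could look acceptable if only a minority of genes were affected, yet those could supply all twenty winners from millions of pairs.

My recommendation is to keep the pipeline but treat upper-quartile scaling as incomplete. I am confident it can create such pairs, though unsure how many it will create here. Before ranking, regress each gene's normalized log expression on a smooth function of the log scaling factor and on processing batch, alongside subtype and purity, and correlate the residuals. Then require each shortlisted pair to keep a similar correlation within the shallow, middle and deep thirds of the samples and within the larger batches. The twenty strongest survivors are the ones I would take to the bench.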